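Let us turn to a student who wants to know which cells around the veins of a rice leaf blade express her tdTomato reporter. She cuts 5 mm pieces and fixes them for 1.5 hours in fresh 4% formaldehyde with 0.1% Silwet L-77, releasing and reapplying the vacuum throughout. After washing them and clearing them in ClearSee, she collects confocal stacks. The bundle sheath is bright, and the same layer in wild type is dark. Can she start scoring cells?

Whether fluorescence survives ClearSee in a rice blade depends on which protein you have and how you fixed it. Had she used mClover3, I would stop her here, because that protein can fade unless you scrape the surface and then fix for three hours under cycled vacuum. With mNeonGreen, even an overnight fix would be inadequate. But her protein is tdTomato, and for that, as for mTurquoise2 and mKOκ, the 1.5 hours she gave it is enough. So yes, she should score the stacks she has, using wild type to judge background.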